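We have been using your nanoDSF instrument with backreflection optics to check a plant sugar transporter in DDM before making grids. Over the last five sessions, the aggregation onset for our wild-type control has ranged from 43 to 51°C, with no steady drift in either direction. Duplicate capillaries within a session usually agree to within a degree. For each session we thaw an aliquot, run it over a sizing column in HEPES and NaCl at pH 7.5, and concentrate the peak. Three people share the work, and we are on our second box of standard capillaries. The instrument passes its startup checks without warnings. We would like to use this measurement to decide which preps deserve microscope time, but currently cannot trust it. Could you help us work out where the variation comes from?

The likeliest source is variable DDM carried through the concentration step. DDM micelles are around 70 kDa and are largely retained by 30 and 50 kDa filters, and partly even at 100 kDa. A twentyfold concentration can therefore take 0.03% DDM towards 0.6%, depending on who pooled and spun the peak. That changes both stability and aggregation. Your close duplicates and lack of drift point towards preparation and away from the instrument or capillaries.

Next comes protein concentration, since at fixed detergent, backreflection detects aggregation earlier in more concentrated samples. When protein and DDM rise together, their effects need not cancel, so the onset could move either way even at the same ratio. After that, consider differences between aliquots, thawing and time spent waiting after the column. Line up the five onsets against operator, filter cutoff, pooled and final volumes, protein concentration and waiting time. Also overlay the existing 350/330 nm fluorescence curves. If the unfolding transition holds steady while the onset moves, suspect aggregation conditions or automatic onset picking on a weak signal. If both move, the protein's stability is probably changing.

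The quickest test takes one prep. Keep some unconcentrated peak, concentrate the rest about fivefold and twentyfold, and scan all three. Alongside, spike unconcentrated peak with DDM to 0.1%, 0.3% and 0.6% at constant protein. If the spikes reproduce the spread, you have the cause. If only the concentrates shift, dilute them back with running buffer: recovery suggests a concentration effect, while a persistent shift suggests damage during spinning.

For routine checks, measure the peak before concentration at fixed DDM and a fixed protein concentration, say 0.5 mg/mL if that scatters enough, at 1°C/min. Use the fluorescence midpoint if scattering is too weak. For grids, agree on one pooling window and concentration factor, use a 100 kDa filter if it retains your transporter, and mix between short spins. If variation persists, run frozen aliquots of a soluble standard each session, and send us the raw files if that also moves by more than about a degree.

When allocating microscope time, combine the melt with a symmetrical sizing peak and a quick negative stain. Limiting excess DDM should improve your image contrast too.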